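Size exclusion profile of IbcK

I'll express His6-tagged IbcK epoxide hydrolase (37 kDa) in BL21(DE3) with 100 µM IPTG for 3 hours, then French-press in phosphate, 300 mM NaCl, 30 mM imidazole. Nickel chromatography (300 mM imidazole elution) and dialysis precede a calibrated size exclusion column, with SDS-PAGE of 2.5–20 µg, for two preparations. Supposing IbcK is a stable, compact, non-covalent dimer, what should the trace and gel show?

Two 37 kDa subunits give us 74 kDa, so let's ask whether each measurement will compare fairly with its standards.

The column responds to hydrodynamic size, and we convert that to mass using globular proteins. Shape errors cancel only if IbcK resembles those standards, which a compact dimer should. The His tags add a little mass and flexible chain, perhaps shifting the apparent size by several percent. To confuse dimer with monomer, we would need a twofold error in mass, or about 20% in radius, which the tags will not supply.

The sample could also interact with the resin differently from the standards. That matters mainly at low ionic strength, where charge can delay or advance elution. If we run both in the same buffer with roughly 150–300 mM NaCl, the effect should be small. Any imidazole remaining after dialysis will emerge near the total column volume, well away from the protein.

We also dilute the sample during the run, which could pull a weak dimer apart and give a late, trailing peak. But we have supposed a stable dimer, so it should survive. On the gel, heating in SDS deliberately breaks those non-covalent contacts, and we then compare individual chains with unfolded markers.

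We should therefore see one dominant, roughly symmetrical peak at an apparent mass near 74 kDa, with roughly 65–85 kDa being unsurprising. It should elute close to a 75 kDa standard such as conalbumin and clearly ahead of 44 kDa ovalbumin, with little or no monomer peak and perhaps a little aggregate at the void. The gel should show one major band near 37 kDa, growing heavier from 2.5 to 20 µg, with faint host contaminants possibly appearing at the highest loads. We expect no substantial 74 kDa band, and both preparations should give the same pattern.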